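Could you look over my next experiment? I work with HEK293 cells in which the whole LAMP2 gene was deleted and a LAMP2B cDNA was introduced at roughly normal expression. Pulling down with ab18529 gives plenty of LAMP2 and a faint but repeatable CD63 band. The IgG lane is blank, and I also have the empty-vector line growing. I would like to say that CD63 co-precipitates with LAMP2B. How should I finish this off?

You can proceed with an ordinary co-immunoprecipitation. A faint CD63 band with ab18529 is ambiguous in cells that express LAMP2A, because the antibody also captures that isoform, which associates with CD63 and Alix. Your cells have lost the whole gene, and a LAMP2B cDNA cannot produce LAMP2A or LAMP2C. There is no other isoform to capture, so further isoform controls would add nothing.

1. Precipitate equal amounts of lysate from the rescued and empty-vector lines, with matched IgG alongside. Keep your present lysis and wash conditions.
2. Blot inputs and eluates for LAMP2 and CD63 at unsaturated exposures. Check that both lines contain comparable CD63 to begin with.
3. Repeat with independent cultures, and add a reciprocal CD63 pulldown if you want supporting evidence.

If CD63 is recovered above background only when LAMP2B is expressed, state that it co-precipitates with LAMP2B in these cells. The faintness of the band does not undermine that assignment. As with any co-precipitation, the result leaves open whether the two proteins touch directly.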